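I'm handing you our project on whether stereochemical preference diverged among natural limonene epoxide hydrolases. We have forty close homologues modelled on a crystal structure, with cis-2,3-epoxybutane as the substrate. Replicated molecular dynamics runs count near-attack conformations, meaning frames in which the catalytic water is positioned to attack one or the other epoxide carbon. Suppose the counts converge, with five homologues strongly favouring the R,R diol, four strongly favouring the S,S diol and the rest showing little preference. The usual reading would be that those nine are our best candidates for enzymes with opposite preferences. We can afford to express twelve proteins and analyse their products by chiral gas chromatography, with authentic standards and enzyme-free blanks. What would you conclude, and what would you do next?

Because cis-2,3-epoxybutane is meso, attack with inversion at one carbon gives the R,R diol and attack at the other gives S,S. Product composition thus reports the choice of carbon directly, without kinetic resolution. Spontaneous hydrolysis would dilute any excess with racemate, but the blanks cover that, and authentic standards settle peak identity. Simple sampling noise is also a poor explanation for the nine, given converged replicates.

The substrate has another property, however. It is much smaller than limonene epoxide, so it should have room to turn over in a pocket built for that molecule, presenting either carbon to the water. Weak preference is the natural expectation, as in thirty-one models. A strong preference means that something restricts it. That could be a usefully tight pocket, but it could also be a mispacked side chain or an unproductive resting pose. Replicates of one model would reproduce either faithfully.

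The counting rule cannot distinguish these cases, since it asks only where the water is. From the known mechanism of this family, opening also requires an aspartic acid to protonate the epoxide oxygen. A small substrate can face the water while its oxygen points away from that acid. The question is whether anything here makes such omissions likely to overturn the ranking as a whole. Both routes need the same oxygen protonated, and water approaching from the back of the ring already restricts where that oxygen can point. An individual model may still be wrong, through its pose or a side chain, but that is the ordinary error of a screen, and the assay will expose it.

A general failure would be more likely if the choice of carbon were made late, as the new bond forms. Bulky substituents could then clash with the pocket, or an aromatic ring could stabilise one transition state according to its orientation, and simulated approach would register neither. Here each reacting carbon carries only a methyl group and a hydrogen. There is little to clash and no ring to conjugate, so access by water is a reasonable guide to which carbon reacts. In this respect the substrate's small size favours the method.

The nine are therefore a sensible provisional shortlist, with their directions more credible than their exact ratios. The decision is to express all nine, add three predicted neutral homologues for comparison, and run chiral gas chromatography with the planned standards and blanks. Reproducible, opposite enantiomeric excesses would establish divergence for this substrate.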